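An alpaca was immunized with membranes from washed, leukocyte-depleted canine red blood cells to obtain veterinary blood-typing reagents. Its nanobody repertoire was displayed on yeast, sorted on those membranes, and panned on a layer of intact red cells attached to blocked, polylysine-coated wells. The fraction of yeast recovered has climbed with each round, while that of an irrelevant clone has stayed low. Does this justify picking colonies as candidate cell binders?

Recovered yeast are those held by something in the well, so approximately R = S + M + B, where the terms represent surface binding, extracellular matrix binding, and background. The irrelevant clone estimates B, leaving S + M.

M can dominate when tissue membranes enrich matrix binders and cultured cells deposit matrix that catches them. Every round then requires subtraction on those cells' decellularized matrix.

Washed red cells neither bring matrix into the immunogen nor deposit any in the well. Hence M is negligible, and R − B estimates S. Pick colonies and confirm them individually as usual.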